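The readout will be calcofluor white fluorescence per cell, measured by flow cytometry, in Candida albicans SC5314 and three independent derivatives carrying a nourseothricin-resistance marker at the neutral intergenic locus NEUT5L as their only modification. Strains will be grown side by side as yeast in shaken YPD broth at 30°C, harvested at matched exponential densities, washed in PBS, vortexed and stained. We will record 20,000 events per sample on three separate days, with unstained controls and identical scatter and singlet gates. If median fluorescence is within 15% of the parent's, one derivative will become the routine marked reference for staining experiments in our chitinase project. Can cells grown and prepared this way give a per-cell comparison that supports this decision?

The signal starts as wall chitin, so I first need to know whether anything besides genotype could change it. Growth phase, temperature and hyphal growth all could, but matched exponential cultures in YPD at 30°C should be overwhelmingly yeast, and they are grown side by side. The marker acetylates nourseothricin and has no evident route to wall synthesis. Transformation could leave an incidental change in one clone, but three independent derivatives should expose that.

Next the cells are washed and stained. Chitin is insoluble and cross-linked into the wall, so PBS won't remove it. Calcofluor can provoke extra chitin synthesis, but that takes growth in the dye, and these cells meet it after harvest and washing. Binding depends on the ratio of dye to cells, which matched densities keep comparable. The dye isn't perfectly specific for chitin, but the decision concerns staining itself.

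Then each cell has to become one event. A mother with an attached bud can pass a singlet gate, and vortexing won't part an unfinished septum, so some events will contain two cell bodies. Would that differ between strains? It could in a chitinase mutant, where failed separation makes chains that are either counted as bright cells or gated out. But these strains have intact chitinases and are harvested at the same stage, so I expect the same mixture of budded and unbudded cells in each. If a derivative did differ substantially, the scatter and gated fractions already being recorded should show it.

At the detector, unstained controls account for autofluorescence, and 20,000 events make sampling error in the median tiny relative to 15%. Variation between days is likely to be larger, and three days with the parent alongside will show its size.

These preparations can support the comparison. I would go ahead as planned and adopt a derivative that stays within 15% of its same-day parent.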